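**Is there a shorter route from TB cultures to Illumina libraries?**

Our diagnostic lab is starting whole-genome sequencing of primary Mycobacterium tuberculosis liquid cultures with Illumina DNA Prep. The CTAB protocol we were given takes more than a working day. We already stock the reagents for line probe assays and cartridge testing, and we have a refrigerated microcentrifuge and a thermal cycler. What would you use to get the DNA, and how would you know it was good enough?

**Best answer**

If your line probe extraction kit is GenoLyse, try that before buying anything. People dismiss it because alkali separates DNA strands and the library transposase needs them paired. However, once precipitated and bead-cleaned, its extracts can match CTAB for mapping and depth. Enough usable DNA evidently survives or re-forms, though the mechanism is unsettled.

1. Heat-inactivate the cells by your validated procedure, wash in saline, and treat with DNase to reduce foreign DNA.
2. Follow the GenoLyse instructions, but incubate at 95°C for ten minutes.
3. Spin for ten minutes at 21,000 × g.
4. Combine 190 µL of supernatant, 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol.
5. Leave at −20°C for an hour, then spin for ten minutes at 4°C.
6. Wash the pellet with 70% ethanol, dry it, and dissolve it in 20 µL of water.
7. Clean with an equal volume of AMPure XP beads.
8. Screen by PCR for a mycobacterial target of around 600 bp, then proceed to DNA Prep.

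Success with one diagnostic reagent does not vouch for another. Leave Xpert sample buffer out, because its extracts can look abundant and still fail, even after CTAB purification. PCR flags that problem where yield does not. Conversely, a poor A260/230 ratio is no reason to discard a sample before bead clean-up.

A PCR band is no guarantee, so make the final decision on the libraries and reads. Look for a few ng/µL or more, fragments around 500–600 bp, and about four-fifths of reads mapping. Allow roughly 22-fold median depth per million 150-base reads.

The evidence is too thin to predict your failure rate. Validate on individual cultures, including weak ones, and do not assume this covers sputum, crude lysates, other library kits or long reads.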